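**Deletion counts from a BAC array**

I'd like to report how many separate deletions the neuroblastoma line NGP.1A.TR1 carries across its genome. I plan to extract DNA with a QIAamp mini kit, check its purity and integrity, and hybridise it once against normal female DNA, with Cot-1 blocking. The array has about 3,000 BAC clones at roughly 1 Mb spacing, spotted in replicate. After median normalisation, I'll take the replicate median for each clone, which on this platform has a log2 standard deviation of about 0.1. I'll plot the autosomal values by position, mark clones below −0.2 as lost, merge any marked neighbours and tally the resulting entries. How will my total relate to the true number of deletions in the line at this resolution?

The tally depends on how often a clone with normal copy number crosses the threshold. With a standard deviation of 0.1, a cutoff of −0.2 lies only two standard deviations below baseline. For roughly normal noise, about 2.3% of unaffected clones will fall below it. If 2,500 to 2,900 autosomal clones are unaffected, that gives roughly 55 to 65 false calls. Replicate spotting offers no further protection, because the quoted scatter already applies to the replicate median, and neither clean DNA nor Cot-1 blocking removes it.

Merging neighbours barely helps. Random false calls are mostly isolated, so nearly every one becomes its own entry, whereas a real deletion spanning 30 clones collapses into one. For this error to be minor, the line would need hundreds of real deletions. A neuroblastoma line more plausibly has a handful to a few tens at this resolution.

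Errors in the opposite direction are unlikely to compensate. A single-copy loss ideally gives −1 in a diploid background or about −0.58 in a triploid one, so even with some signal compression, most clonal losses covered by the array should be detected. Shallow losses near the cutoff may instead break into several entries, inflating the count further.

The total will therefore substantially overestimate the true number, probably severalfold, with roughly 60 spurious entries, mostly single clones. Ten real deletions, for example, would be reported as about 70. A better count would use segmentation or require at least three consecutive low clones. With independent noise, that rule gives only about 0.03 false runs per array, compared with one or two if pairs are accepted, although it sacrifices the smallest deletions. Isolated low clones should be listed as candidates until confirmed by qPCR or FISH, since a poorly performing probe can repeat its error on a second array.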